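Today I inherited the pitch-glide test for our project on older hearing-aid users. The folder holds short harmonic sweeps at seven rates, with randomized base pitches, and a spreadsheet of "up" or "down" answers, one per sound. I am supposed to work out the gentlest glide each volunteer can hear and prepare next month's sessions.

A quick pooled fit could make me mistake bias for poor hearing. People tend to call high sounds "up" despite randomization, including steep falls that start high. I'll split accuracy by direction and look for opposite slopes against base pitch, or falls worsening with rate.

Next month I'll play a reference, then its copy and reversal in random order, and ask which differed. With all three spanning the same frequencies, height should matter little. I have no direct evidence for hearing-aid users, so I'll repeat those plots afterward.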